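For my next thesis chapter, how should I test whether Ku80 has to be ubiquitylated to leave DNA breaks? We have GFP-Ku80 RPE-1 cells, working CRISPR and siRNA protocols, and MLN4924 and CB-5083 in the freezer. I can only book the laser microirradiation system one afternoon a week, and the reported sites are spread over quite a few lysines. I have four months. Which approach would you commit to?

I would commit to blocking the ubiquitylation machinery and measuring Ku retention in fixed cells, saving the laser for confirmation. A multisite lysine mutant is a poor bet in four months, because neighboring lysines can substitute and the mutations may alter DNA binding.

1. In month one, establish the assay. Give 10 Gy or a one hour pulse of about 100 µg/ml zeocin, then sample after 5 minutes and 1, 2 and 4 hours. Before fixing, extract twice for three minutes with CSK buffer containing 0.7% Triton and 0.3 mg/ml RNase A, since RNA-bound Ku otherwise hides the signal. Compare DMSO, 1 to 3 µM MLN4924 and 2 to 5 µM CB-5083, added an hour beforehand and maintained throughout. Include undamaged cells, and buy TAK-243 (1 µM) to test ubiquitin dependence directly.

2. In month two, test Ku80 modification, starting without inhibitors. Lyse in 1% SDS with NEM, dilute tenfold, capture GFP-Ku80 and blot for K48 ubiquitin, normalizing to recovered Ku80. Damage-induced conjugates should fall with MLN4924. CB-5083 may trap them, but pretreatment can also suppress their formation, probably by depleting free ubiquitin, so Ku could linger while carrying less ubiquitin. This varies between systems, so compare DMSO with CB-5083 added an hour before or at the time of damage, each with an undamaged control, and blot for free ubiquitin. Keep the drug in pulldowns only if it improves the induced signal.

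3. In month three, deplete the reported ligases RNF8, RNF138 and FBXL12 with two siRNAs each. Prioritize FBXL12 if MLN4924 works, since it acts in a cullin complex. Rescue the best hit with siRNA-resistant wild-type and inactive versions.

4. Keep month four for replicates and writing. Use your laser afternoons throughout for key comparisons, collecting 15 to 20 cells per condition on three separate days and normalizing to peak recruitment.

Measure repair alongside by neutral comet assay, because Ku also lingers when breaks remain unrepaired. Avoid 53BP1 foci, which themselves require ubiquitylation. If no single ligase matters, try paired knockdowns, although the inhibitor and pulldown data can carry the chapter.

This would show that Ku80 is ubiquitylated and that its removal requires ubiquitylation. Proving that Ku80 itself is the essential target still takes a mutant that binds DNA normally, so word the conclusion accordingly.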